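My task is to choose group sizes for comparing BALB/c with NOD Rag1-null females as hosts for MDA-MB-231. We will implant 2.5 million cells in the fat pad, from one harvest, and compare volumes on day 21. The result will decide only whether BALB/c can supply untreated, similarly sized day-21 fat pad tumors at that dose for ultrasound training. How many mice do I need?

Passage differences needn't trouble me, as both strains receive the same harvest.

I do pause over declaring hosts equivalent from one tissue, since local surroundings can hide differences that emerge elsewhere. With this line, the fat pad can miss strain effects and the flank can miss a stromal gene's effect. A broad claim would require both.

But our intended use has exactly the site, dose and day being tested. These strains may well differ in the flank without changing the decision. I'll keep two fat pad groups, agree on an acceptable volume ratio, and calculate numbers for an equivalence test from the pilot variance of log volume.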